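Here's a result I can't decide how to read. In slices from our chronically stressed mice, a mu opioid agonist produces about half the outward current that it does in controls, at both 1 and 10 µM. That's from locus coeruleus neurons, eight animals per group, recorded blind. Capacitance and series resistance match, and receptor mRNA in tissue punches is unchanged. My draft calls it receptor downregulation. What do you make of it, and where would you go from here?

The reduced response looks real, but I'd call it reduced mu opioid receptor-evoked current for now. If both concentrations are saturating, you have a lower maximum, which could reflect fewer surface receptors, weaker coupling or fewer GIRK channels. Unchanged mRNA neither supports nor excludes a loss of receptor protein.

I'd next apply a saturating alpha-2 agonist, such as 3 µM UK 14,304, in the same cells, since it uses the same channels. If that current is also halved, look downstream, using GTPγS in the pipette to bypass the receptors. If it is preserved, the change is specific to the opioid receptor.

Also apply 1 µM naloxone alone. An inward shift only in stressed mice would suggest that tonic receptor activity is occluding your agonist. Check your existing traces for holding current, input resistance and peak versus sustained response, since faster desensitization can blunt the peak during slow perfusion.

If the deficit is receptor specific, run a full concentration-response curve and measure binding by autoradiography in the locus coeruleus, keeping the animal as your statistical unit. Fewer binding sites would justify calling it downregulation, while normal binding would point to uncoupling or internalization.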